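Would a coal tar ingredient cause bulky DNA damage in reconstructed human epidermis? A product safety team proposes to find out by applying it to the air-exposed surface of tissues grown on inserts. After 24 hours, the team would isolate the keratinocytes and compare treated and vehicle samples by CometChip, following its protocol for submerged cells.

The telling detail is that a protocol for submerged cells, presumably with its repair inhibitor doses, is being transferred to an air-exposed 3D tissue.

Adducts register as tails when inhibitors stall their repair at the cut stage. A treated reading is thus roughly baseline, plus inhibitor-induced damage, plus stalled adduct repair. Too little inhibition loses the last term, while too much can enlarge the middle one and obscure it.

That trade-off is established in bronchial air-liquid interface cultures. There, 1 mM hydroxyurea and 10 µM cytarabine lift vehicle damage, yet a quarter dose still detects benzo[a]pyrene. Whether epidermis behaves alike is unsettled, so the bronchial values supply a first setting.

Place 0.25 mM hydroxyurea and 2.5 µM cytarabine under the tissue for the whole exposure. In a pilot, add half-strength, double-strength and inhibitor-free groups, each with vehicle and benzo[a]pyrene. Calculate treated minus matched vehicle at every level. Test the ingredient at a level that yields a clear difference, no extra cytotoxicity and vehicle tail DNA no higher than 20–30%.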